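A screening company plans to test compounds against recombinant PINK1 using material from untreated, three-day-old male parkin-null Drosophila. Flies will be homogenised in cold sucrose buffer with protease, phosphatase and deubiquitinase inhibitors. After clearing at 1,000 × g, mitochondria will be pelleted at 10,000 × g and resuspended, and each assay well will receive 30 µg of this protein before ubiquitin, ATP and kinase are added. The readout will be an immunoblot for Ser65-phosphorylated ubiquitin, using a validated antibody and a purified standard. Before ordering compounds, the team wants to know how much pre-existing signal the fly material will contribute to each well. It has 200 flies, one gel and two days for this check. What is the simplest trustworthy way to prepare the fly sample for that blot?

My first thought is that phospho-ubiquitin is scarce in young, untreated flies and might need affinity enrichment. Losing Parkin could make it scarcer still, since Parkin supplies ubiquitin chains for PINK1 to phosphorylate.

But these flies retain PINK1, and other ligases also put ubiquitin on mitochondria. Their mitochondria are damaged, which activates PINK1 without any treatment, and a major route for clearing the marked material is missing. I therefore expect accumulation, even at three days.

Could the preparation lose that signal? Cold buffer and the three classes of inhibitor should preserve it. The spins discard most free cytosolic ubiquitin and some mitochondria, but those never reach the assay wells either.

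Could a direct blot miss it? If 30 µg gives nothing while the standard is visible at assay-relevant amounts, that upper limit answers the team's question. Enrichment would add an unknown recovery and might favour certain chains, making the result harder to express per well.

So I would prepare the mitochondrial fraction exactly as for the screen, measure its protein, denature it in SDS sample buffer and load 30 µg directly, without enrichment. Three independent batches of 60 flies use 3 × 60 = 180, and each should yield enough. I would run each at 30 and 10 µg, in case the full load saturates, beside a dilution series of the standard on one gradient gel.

Can I say how strong those lanes will be? My argument for accumulation applies to the intact fly. The mark should sit on the most damaged mitochondria, and I don't know what share of those survives homogenisation and ends up in this particular pellet. The lanes could therefore be faint even if the animals contain plenty.

Would that send me back to whole-fly lysate or the discarded fractions? It would not, because the screen will suffer the same losses. A weak lane from an identical preparation simply means that little pre-existing phospho-ubiquitin goes into a well, and that is the quantity the team wants.

I would integrate each whole lane, so that conjugates are included, and report the result as standard equivalents per 30 µg. That figure is approximate, since conjugates may transfer differently from the free protein. If nothing rises above the membrane background, I would report it as below the lowest visible standard. Either way, I am confident that dissolving the assay's own fraction straight into sample buffer is the simplest trustworthy preparation, and it fits one gel and two days.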